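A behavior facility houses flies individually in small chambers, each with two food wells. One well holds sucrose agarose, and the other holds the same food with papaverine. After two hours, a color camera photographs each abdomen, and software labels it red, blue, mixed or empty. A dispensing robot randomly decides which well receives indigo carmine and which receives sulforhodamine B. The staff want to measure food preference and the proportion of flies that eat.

Question 1. Which robot setting should change, and why?

The dye assignment should be fixed, with 0.5 mg/mL sulforhodamine B in every papaverine well and 0.25 mg/mL indigo carmine in every plain well. Only positions should vary. Papaverine diminishes the visible blue over time, and a camera depends on that color just as a human scorer does.

Question 2. Why does randomizing fail to remove the error?

The error runs in one direction. In chambers with blue papaverine, flies eating only that food may be labeled empty, and mixed feeders may be labeled red. Avoidance is inflated and feeding is undercounted. The other chambers dilute this bias without opposing it, so earlier runs should be analyzed using only chambers with red papaverine.

Question 3. What should the staff calculate and verify?

Preference is (red − blue)/(red + blue + mixed), which is negative for avoidance. Participation is the colored share of all flies and should reach 50% per run. Sucrose-only chambers with both dyes measure dye preference. Because the evidence for fading is qualitative, staff should also photograph dyed wells with and without papaverine, when fresh and after the complete storage and feeding interval.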